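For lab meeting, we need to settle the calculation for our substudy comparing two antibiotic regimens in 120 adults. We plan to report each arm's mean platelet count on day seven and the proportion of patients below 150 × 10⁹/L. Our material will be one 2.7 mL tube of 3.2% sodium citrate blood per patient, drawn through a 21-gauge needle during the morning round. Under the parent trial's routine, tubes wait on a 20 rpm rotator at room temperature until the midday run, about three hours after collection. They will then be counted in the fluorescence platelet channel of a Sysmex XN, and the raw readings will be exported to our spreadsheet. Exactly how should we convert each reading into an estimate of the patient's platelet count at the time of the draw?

The obvious conversion corrects for dilution. A properly filled tube holds nine parts blood to one part citrate, so we would multiply by 10/9, or about 1.11. Hematocrit does not change that, because platelets are counted per volume of whole blood. But this recovers the count at the draw only if every platelet remains countable.

A 21-gauge needle is unlikely to cause much activation, and morning collection limits daily variation. The three-hour wait is harder to dismiss. Citrate chelates calcium less strongly than EDTA, and platelets in it can form small aggregates, so counts tend to fall over hours. The rotator prevents settling, but it also keeps platelets colliding, and we cannot assume it protects them.

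Would the fluorescence channel rescue us? It distinguishes platelets from red cell fragments very well, but it cannot count the individual platelets within a clump. Nor does identical handling in both arms solve the problem, since we are reporting absolute means and a fixed cutoff. For illustration, a true count of 160 with a 10% loss would give 160 × 0.90 = 144 even after dilution correction, wrongly placing that patient below 150.

So the facts do not supply an exact multiplier, and we need to measure it. In roughly 20 to 30 patients spanning both arms and a range of counts, we should take an extra EDTA tube at the same draw and count it promptly in the same channel, while the citrate tube follows the usual routine. Each patient's estimate is then the raw reading multiplied by the geometric mean of the paired EDTA-to-citrate ratios. That factor already includes dilution, so we do not apply 10/9 again.

We should check that the ratio is reasonably consistent across arms and counts; if it is not, we need prompt EDTA counts for everyone. I am fairly confident the factor will exceed 1.11, but cannot say by how much until we have the pairs.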